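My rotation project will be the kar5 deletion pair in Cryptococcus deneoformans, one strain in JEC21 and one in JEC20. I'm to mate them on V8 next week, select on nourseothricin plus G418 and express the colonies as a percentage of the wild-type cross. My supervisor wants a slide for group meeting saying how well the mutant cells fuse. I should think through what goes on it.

That percentage would mislead us. This mutant cross gives about a third of the normal colonies even though its tube-joined cells fuse about as readily as wild type. I'll put Nop1-GFP in one parent of each cross, start both together, and after 24 hours check about 100 joined pairs apiece for green in both partners. I can't label the missing colonies as dead products, since scarcer pairing is also possible. The mixing fraction goes on the slide as fusion, and the plate counts go on as colony yield.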